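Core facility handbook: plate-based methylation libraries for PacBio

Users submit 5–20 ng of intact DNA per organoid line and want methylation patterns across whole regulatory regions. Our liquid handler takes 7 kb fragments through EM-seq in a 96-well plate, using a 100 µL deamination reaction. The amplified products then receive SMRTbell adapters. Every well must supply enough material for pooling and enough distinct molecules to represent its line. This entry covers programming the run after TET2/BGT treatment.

The natural first move is to keep the kit's program and give weak wells extra PCR cycles. That only recopies surviving templates. Long strands are probably lost earlier, through breakage at 85 °C in 20% formamide, whichever sequencer follows.

1. Set the elution to 6.6 µL so that the formamide will fit. If the robot needs more, concentrate the entire eluate afterwards.
2. Dispense 13.4 µL formamide per well. At two-thirds formamide, duplexes melt with less heat.
3. Seal, run 10 minutes at 80 °C, and transfer immediately to a cold block to keep the strands apart.
4. Bring each well to 100 µL with deamination mix and incubate. APOBEC works at this dilution without prior purification.
5. Purify, then amplify with KOD One, because the templates are long and contain uracil. Deplete short amplicons with 0.82–0.9 volumes of ProNex beads.
6. Validate before routine use, as the supporting evidence is narrow. Run one DNA under both programs with identical cycling, then examine yield, spike-in conversion and depth-matched duplication.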